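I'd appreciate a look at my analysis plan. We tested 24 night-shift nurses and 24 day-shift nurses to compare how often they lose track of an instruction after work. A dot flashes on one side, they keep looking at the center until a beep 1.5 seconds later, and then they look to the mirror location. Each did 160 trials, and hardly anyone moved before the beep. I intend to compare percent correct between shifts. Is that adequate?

A sudden cue attracts gaze only briefly, so the meaning of an error depends on how soon after the cue the eyes moved. Capture peaks near 100 ms in urgent tasks, and reflex-like errors often come at 160–250 ms in unhurried ones. With responses that early, percent correct blends capture, lapses and timing, and you would need curves of accuracy against cue-to-saccade time.

Your nurses wait 1.5 seconds, and they almost all manage it. Their responses come well after that period, so your plan is adequate.

Score the first saccade after the beep as correct if it lies within 45° of the mirror location and as an error if it lies within 45° of the dot. Report other directions and the few early movements separately. Calculate each nurse's percent correct, then estimate the difference between shifts with a confidence interval, treating nurses as the replicates. Interpret it as a difference in lapses of rule or memory.

Reports on error timing are mixed, so make a quick check that accuracy is about level across your response times.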